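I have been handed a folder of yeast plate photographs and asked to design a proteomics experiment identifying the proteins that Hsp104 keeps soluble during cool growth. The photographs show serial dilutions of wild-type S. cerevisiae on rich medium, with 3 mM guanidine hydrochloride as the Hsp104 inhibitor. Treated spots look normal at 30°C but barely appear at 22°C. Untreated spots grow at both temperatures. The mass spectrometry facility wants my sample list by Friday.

The entire premise rests on diluted cells meeting 3 mM guanidine at 22°C. Guanidine itself becomes much more inhibitory there, so these photographs cannot show that cool growth needs Hsp104. I could end up cataloguing drug toxicity.

Before booking samples, I will spot wild type and an HSP104 deletion at 22°C without drug. If the deletion grows normally, the premise fails. Should we still need guanidine, I will test 0 to 3 mM at our actual temperature and density, then check that the highest tolerated dose cures a prion reporter.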